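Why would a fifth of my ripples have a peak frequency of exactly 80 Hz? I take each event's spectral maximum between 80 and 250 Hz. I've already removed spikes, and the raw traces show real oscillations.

Most likely these oscillations really peak below 80 Hz. Brief bursts have broad spectra, so strong gamma can pass even a steep filter and survive spike rejection. Your search then returns its lowest allowed value.

Using the unfiltered signal, extend the search down to 40 Hz, watching for line noise, and measure cycle spacing in twenty raw examples. Periods longer than 12.5 ms confirm it. Count those events separately as gamma, since they inflate your ripple rate but may still matter.

Clearly shorter periods implicate the 1/f background. Power falls with frequency, so the lowest bin can beat a real ripple bump. Fit and remove that slope, or divide each spectrum by one from nearby event-free baseline, then require a true local maximum within the wider range.

Check your resolution too, since a 50 ms window gives 20 Hz bins and puts an 88 Hz ripple at 80. For short events, trough spacing is a good fallback. Label any remaining edge values as undetermined.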